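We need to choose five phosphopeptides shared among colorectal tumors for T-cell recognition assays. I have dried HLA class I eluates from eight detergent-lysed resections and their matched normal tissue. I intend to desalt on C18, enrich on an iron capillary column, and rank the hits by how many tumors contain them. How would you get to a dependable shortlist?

Change the cleanup before ranking anything. C18 can create false absences by dropping hydrophilic peptides and carrying along signal-suppressing detergents and polymers. First digest capillary-blocking DNA with Benzonase and 2 mM MgCl₂. Then load a hydrophilic interaction (HILIC) tip in 90% acetonitrile/20 mM ammonium formate, pH 3, wash with that solvent, and elute with 50% acetonitrile/0.2% acetic acid. Dry thoroughly and esterify twice in anhydrous 3 M methanolic HCl, only 15 minutes each, before enrichment. Evidence for phosphopeptide gains is limited, so verify recovery of spiked standards before ranking tumor-restricted hits.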